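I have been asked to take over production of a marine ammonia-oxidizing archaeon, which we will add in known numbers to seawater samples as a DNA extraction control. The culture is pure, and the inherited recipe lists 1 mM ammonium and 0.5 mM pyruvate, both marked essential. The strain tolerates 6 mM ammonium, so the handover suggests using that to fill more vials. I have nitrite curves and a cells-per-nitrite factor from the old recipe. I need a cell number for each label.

Those curves come from cells oxidizing ammonia for energy, so they reflect cell number only while that energy supports division. What might interrupt division at 6 mM? The essential pyruvate is my clue. In such archaea it serves as an expendable peroxide trap, and six times the oxidation should use roughly six times as much. If it runs out, nitrite could keep accumulating from a static population. My labels would read high, and everyone's extractions would look inefficient.

So I will set pyruvate at half the ammonium or more, which means 3 mM, and match any later feed in the same proportion. That figure is a tentative one from *Nitrososphaera viennensis*, and I must check it on this strain.

I will plot counts against nitrite, take the early slope as my yield, and keep adding points until harvest. If the plot bends flat, I will top up pyruvate and see whether counts resume climbing. I also need a purity check, since bacteria thrive on pyruvate. The labels will carry a direct count of the final suspension.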